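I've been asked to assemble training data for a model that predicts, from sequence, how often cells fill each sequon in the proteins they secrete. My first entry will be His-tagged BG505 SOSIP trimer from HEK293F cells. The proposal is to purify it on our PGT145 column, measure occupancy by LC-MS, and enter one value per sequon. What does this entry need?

One value won't do. PGT145 material reads more than 20% higher at a few sites than trimer from tag capture and size exclusion, even at N611 and N618, far from the apex. If the antibody is picking out better-glycosylated trimers, my model would learn its preference as biology. Still, I can't treat the tag values as ground truth. I'll split one harvest between PGT145 and Ni-NTA plus size exclusion, compare every sequon, and check gaps in a second harvest. Wherever a gap repeats, I'll enter both values, labeled by route.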